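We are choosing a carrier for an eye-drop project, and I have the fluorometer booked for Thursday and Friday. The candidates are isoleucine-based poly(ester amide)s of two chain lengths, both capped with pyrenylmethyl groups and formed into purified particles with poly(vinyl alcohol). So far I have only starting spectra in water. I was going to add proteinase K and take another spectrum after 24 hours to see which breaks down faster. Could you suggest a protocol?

The natural first attempt is to compare the two spectra and pick the candidate with the larger fall in I_III/I_I. Here that gets both the direction and the timing wrong. Expect about 0.61 before digestion, close to aqueous pyrene, followed by a climb to 0.67–0.69. The ratio may then retreat, leaving your candidates looking alike on Friday even if their rates differ.

On Wednesday, put a portion of each in 2 mM NaOH at 37 °C for 24 hours. Experience with these materials is narrow, and this will show how yours respond.

On Thursday, measure intact baselines at 37 °C, exciting at 339 nm and dividing intensity at 387 nm by intensity at 376 nm. Use about 6.5 µg/mL particles, add proteinase K to 167 µg/mL, and verify that there is no instant jump. Collect spectra every few minutes, then roughly half-hourly until the ratio stabilizes. Include cuvettes without enzyme.

On Friday, plot the increase over baseline and call the earlier-peaking candidate faster. Degradation is still under way at that peak, so use light scattering to follow the remaining particles.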